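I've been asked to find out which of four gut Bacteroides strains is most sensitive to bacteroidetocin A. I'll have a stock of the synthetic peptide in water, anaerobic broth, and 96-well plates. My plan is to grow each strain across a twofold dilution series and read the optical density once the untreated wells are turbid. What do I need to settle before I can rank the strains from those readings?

This peptide makes me think of blotted overlay plates, where its producers can leave streaks of inhibition far from their spots. There I would retest each possible source alone beside a producer-free plate. But I'm pipetting synthetic peptide into separate wells, so I already know the source and dose in each one. An ordinary titration will do. I'll match the inocula, run replicate series, and include water-only solvent controls and uninoculated blanks. Then I'll rank the strains by the lowest concentration that prevents growth.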